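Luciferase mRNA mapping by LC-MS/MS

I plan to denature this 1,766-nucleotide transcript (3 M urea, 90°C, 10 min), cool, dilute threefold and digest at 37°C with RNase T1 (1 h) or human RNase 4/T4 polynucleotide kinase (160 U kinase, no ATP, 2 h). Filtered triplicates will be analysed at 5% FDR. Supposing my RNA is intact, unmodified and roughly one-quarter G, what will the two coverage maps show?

Coverage depends on how much of the transcript ends up in fragments long enough to map uniquely but short enough to identify by MS/MS. RNase T1 cuts after G, giving roughly 440 fragments averaging four nucleotides. Many are monomers, dimers or trimers that fit numerous positions. For an approximately random sequence, only about 50 to 65% of the nucleotides lie in fragments of at least five or six residues. RNase 4 cuts mainly after U followed by A or G, roughly once in eight nucleotides, giving about 220 fragments and placing much more of the sequence in a useful size range.

The kinase could conceivably bias the comparison, since only one digest receives it. Without ATP, it acts as an end-healing phosphatase, converting RNase 4's mixture of cyclic and linear 3′ phosphates to hydroxyls. This concentrates each fragment's signal in one species and may rescue some weak identifications. To explain the difference between the maps, however, mixed ends would have to cost T1 a large share of its mappable fragments. A thorough T1 digest already gives mostly 3′ phosphates, and no end treatment can make a repeated trimer unique. The search simply needs the appropriate ends for each digest. Residual urea is also a small concern, since these enzymes tolerate the roughly 1 M left after dilution.

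The RNase 4 map should therefore be clearly fuller and more continuous, with roughly 70 to 85% unique coverage against roughly 45 to 60% for T1. The T1 map will have many small gaps, especially in G-rich stretches. RNase 4 will leave fewer gaps, where UA and UG sites are either tightly clustered or so sparse that the fragments are too long to identify. Since the gaps only partly coincide, the combined map should reach roughly 90% or more, and the remaining gaps are expected even for intact RNA.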